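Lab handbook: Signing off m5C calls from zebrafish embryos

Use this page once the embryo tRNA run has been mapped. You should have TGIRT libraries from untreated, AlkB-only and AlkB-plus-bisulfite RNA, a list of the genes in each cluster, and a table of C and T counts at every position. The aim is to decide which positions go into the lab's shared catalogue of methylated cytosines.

Some modified uridines, notably the presumed acp3U at position 20, survive AlkB and often appear as C in TGIRT reads.

1. Flag positions mixing C and T among expressed members, because T members can add false retention.
2. Separate members using other positions, because miscalled reads imitate the C variant.
3. Measure how often T members read C in the AlkB-only library, since this reveals the error without bisulfite.
4. Catalogue the site only if C members themselves retain C, or retention clearly exceeds the T members' contribution. Scaling up for dilution would inflate any false signal.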